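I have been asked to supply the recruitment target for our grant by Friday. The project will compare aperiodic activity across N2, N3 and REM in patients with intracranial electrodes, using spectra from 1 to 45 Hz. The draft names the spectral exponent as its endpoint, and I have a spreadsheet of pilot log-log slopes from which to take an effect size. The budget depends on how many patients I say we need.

I should base recruitment on knee frequency and rewrite the endpoint accordingly. These spectra bend, so we will fit log10 P(f) = b − log10(k + f^χ), whose knee is k^(1/χ). Our pilot slopes mix steepness with knee position, since N3's lower knee tilts a line more steeply. Once the bend is modeled, χ should scarcely differ among these stages. Borrowing the slope effect would leave us badly underpowered for χ, and 30–45 Hz slopes would be no better a guide.

Assuming normality and equal variances, I can convert Cliff's δ using d = √2·Φ⁻¹((δ+1)/2), where Φ⁻¹ is the normal quantile function. For the knee, I expect d approaching 2 for N3 against either other stage, and perhaps 1 for REM against N2.

Those figures are tentative and describe brain regions, so patient-level effects may be smaller. I will refit the pilot spectra, calculate each patient's knee differences, and enter a conservative mean and standard deviation into a paired power calculation. The exponent becomes a secondary equivalence test with a prespecified margin.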